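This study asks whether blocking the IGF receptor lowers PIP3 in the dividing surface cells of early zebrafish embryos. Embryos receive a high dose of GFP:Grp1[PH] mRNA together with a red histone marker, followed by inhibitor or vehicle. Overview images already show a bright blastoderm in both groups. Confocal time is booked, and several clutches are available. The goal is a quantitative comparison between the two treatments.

**Primary outcome.** We will compare membrane-to-cytoplasm ratios from single cells over a mitosis-aligned time course. Blastoderm brightness will not serve as evidence about PIP3. In fly embryos, this probe can remain regionally enriched, and even spread, when it is abundant and upstream Torso signaling is lost. A similar effect here could make an effective inhibitor appear inactive or stimulatory. Binding to other phosphoinositides is a possible but untested cause.

**Acquisition.** We will collect unsaturated stacks spanning whole surface cells, starting with 1 µm steps every 30 seconds. Each cell's metaphase will define time zero, and recordings will include the preceding 300 seconds.

**Masks.** Cells and nuclei will be segmented in three dimensions. Eroding the cell and removing its nucleus will give the cytoplasm. Subtracting the eroded cell from the dilated cell will give a shell, sized to cover the visible rim. Shell pixels exceeding 105% of mean perinuclear cytoplasm will count as membrane.

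**Calculation.** Using raw intensities, we will compute R = mean membrane / mean cytoplasm for each cell. Averaging cells will yield one value per embryo at each aligned time.

**Testing.** A decrease can be visible at one mitotic stage and undetectable minutes before. Cycle 10 metaphase suits Torso loss in fly pole buds, but that timing may not transfer to fish. A separate pilot will therefore fix our test time. We will display the complete curves and apply a Mann–Whitney test to embryos at that time.

**Controls.** PTEN depletion will provide a high-PIP3 reference. A general membrane marker will undergo identical processing, with a parallel change suggesting altered geometry. We will also vary the 105% cutoff, since selecting bright pixels inflates weak ratios and can shrink differences.

**Interpretation.** Ratios are relative and may include nonspecific binding. Support for this approach is limited to one sensor and small samples, so we will repeat the comparison with less mRNA.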